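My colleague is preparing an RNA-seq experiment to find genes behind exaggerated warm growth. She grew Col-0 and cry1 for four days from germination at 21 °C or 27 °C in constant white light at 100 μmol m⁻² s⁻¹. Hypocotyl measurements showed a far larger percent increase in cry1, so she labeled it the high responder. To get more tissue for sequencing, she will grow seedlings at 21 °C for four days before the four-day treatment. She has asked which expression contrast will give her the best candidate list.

The usual choice is a genotype-by-temperature contrast interpreted with the pilot's labels, but those labels will probably be backward in her sequenced plants. In bright, constant light, CRY1 masks the response of seedlings warmed from germination. After four cool days, however, expect warm Col-0 to reach three to four times its control length while cry1 only about doubles. She could end up attributing exaggerated growth to expression patterns from the weaker responder.

She should settle intensity, schedule and day length together before harvesting. To study the phenotype she already has, she should keep the pilot conditions and pool more seedlings. Dimming to 10 would also reverse the ranking, and short days can make Col-0 respond strongly in bright light.

If she prefers older seedlings, she should remeasure both genotypes on that schedule, using at least 30 per group and three biological replicates. She should assign labels from 100 × (L27 − L21)/L21 and inspect the mean lengths (L) themselves, since tall controls lower percentages. This check matters because the reversal is unexplained and thinly documented. A smaller percentage would not prove that CRY1 promotes warm signaling.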